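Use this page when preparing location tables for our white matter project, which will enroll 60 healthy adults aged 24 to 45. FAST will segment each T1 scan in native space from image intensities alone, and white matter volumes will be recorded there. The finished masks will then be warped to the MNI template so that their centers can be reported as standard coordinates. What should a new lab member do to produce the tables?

The template enters only after the tissue labels are final. MNI maps harm FAST's agreement with manual labels when they are used to initialize segmentation, and some of that error persists if the results are averaged into cohort priors. Here, FAST sees only image intensities, and a later warp cannot change the original labels. The ordinary procedure is right.

1. Extract and bias-correct each brain, then inspect it. Leftover scalp or uneven brightness can distort the tissue classes.
2. Run FAST without priors, as planned, and save the masks and partial volume maps. Custom priors bring no clear gain for white matter, which is the tissue this project measures.
3. Sum the white matter partial volume values and multiply by the voxel volume. Do this in native space, because warping changes the size of structures.
4. Store those files as read-only, so that resampled copies cannot overwrite the measurements.
5. Register each T1 image to the MNI template, first with an affine transform and then nonlinearly. Inspect the ventricles and brain outline, since poor alignment would misplace the coordinates.
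6. Apply the transform to a copy of each mask with nearest-neighbor interpolation, which keeps the labels discrete. Overlay the copy on the template to catch a flipped or shifted image.
7. Find each warped mask's center of gravity in millimeters, for example with `fslstats` and its `-c` option. Millimeter coordinates can be compared across image grids, whereas voxel indices cannot.
8. Enter the native volume and the standard coordinates in separate columns, and name the template version, so that readers know which space each number belongs to.

Keep the planned segmentation and report the MNI coordinates as usual.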